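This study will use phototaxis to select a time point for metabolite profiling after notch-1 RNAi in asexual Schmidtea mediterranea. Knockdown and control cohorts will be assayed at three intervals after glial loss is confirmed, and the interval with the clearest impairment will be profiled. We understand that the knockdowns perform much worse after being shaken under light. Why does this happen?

The likeliest reason is the loss of glia, although reduced Notch activity in other tissues could also weaken movement or orientation after stress. Neurotransmitters or waste might build up during stimulation with no glia to remove them, or the neurons might carry lasting damage from the knockdown. The behavior itself is clear: knockdowns are close to normal at rest and are late or unsuccessful after stimulation, which controls handle well.

Rested scores would thus give us little basis for choosing an interval. Each cohort will be assayed before and after 20 minutes of orbital shaking at 80 rpm, with an LED 28 centimeters overhead. Water temperature and a short transfer delay will be held constant, and an unstimulated subset will be retested.

The primary outcome will be the difference between knockdowns and controls in their change in position, averaged over minutes one to five. Animals that never reach the dark will remain in the analysis. Speed and heading will be secondary outcomes.

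We will select the interval with the largest excess decline in knockdowns and profile both rested and stimulated animals from each group.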